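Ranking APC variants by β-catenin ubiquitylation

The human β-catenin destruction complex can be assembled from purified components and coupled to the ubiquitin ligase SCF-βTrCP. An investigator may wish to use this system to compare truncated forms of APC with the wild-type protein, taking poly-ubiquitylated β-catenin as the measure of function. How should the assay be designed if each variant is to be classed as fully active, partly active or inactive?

A direct comparison with fully active kinases can show that a truncation falls below wild type, but it does not separate partial activity from none. The AXIN1-kinase complex supports ubiquitylation without APC, and wild-type APC adds only moderately between 15 and 60 minutes, probably because the kinases already modify much of the substrate. Partly active variants consequently resemble the no-APC control.

The remedy is partial inhibition of GSK3 in every reaction being compared. Ubiquitylation declines more in the absence of APC than in its presence, so the usable range expands. The CK1 inhibitor D4476 does not have this effect under the conditions below.

Begin with a pilot in which wild-type APC and no APC are each tested with vehicle and a range of CHIR-99021 concentrations. Withdraw samples at about 2, 5, 15 and 30 minutes. Where stimulation in vehicle is initially large and fades as substrate is spent, a ceiling is likely and an earlier endpoint may serve. Where only inhibitor increases stimulation at matched no-APC conversion, something beyond substrate depletion is involved.

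Next, carry the best dose into all comparison tubes. For 1 µM β-catenin, 150 nM AXIN1-CK1α-GSK3β, 200 nM APC, 100 nM neddylated SCF-βTrCP and 5 mM ATP at 25°C, use 5 µM and stop at 30 minutes. Inhibition is competitive with ATP, and any change in ATP or kinase concentration requires a fresh titration. Because the reaction continues at this dose, the negative control should lack the AXIN1-kinase complex.

Finally, express poly-ubiquitylated β-catenin as a fraction of the total in each lane and normalise to the inhibited no-APC reaction. Wild type stimulates about sixfold. T1556* and Q1338* reach about half that and remain indistinguishable from each other, whereas S811* does not stimulate.

These settings belong to purified proteins above cellular concentrations and need checking before use with other inhibitors, other complexes, extracts or cells. Keep the kinases fully active for initial-rate phosphorylation, for detecting a defect relative to wild type, or when the window is already wide. When it is narrow and residual stimulation is the question, partially inhibit GSK3 throughout.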